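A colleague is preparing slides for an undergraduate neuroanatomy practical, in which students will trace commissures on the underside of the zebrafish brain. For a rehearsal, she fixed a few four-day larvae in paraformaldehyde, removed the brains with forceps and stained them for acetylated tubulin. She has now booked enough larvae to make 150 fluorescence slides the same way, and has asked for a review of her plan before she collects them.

The rehearsal conceals the cost. At roughly five minutes per brain, the class set would demand more than twelve hours of dissection. She can avoid that by changing the fixative, so she must decide before collection.

She should fix anesthetized larvae overnight at 4°C in 2% trichloroacetic acid (TCA) in PBST, which is phosphate-buffered saline (PBS) with 1% Triton X-100. After several PBST washes, she should rock them in 1 mg/mL collagenase in PBS for 10–20 minutes, washing the enzyme out with PBST as soon as they start to break up, and by 20 minutes regardless. Gentle swirling in a dish of PBST then releases whole brains, ready for blocking and staining. Larvae already in paraformaldehyde cannot be assumed to do this.

Yield has not been quantified, so she should rehearse again with a small batch, count the usable brains and check that the commissures are unbroken. Acetylated tubulin stains well after TCA, but bright-field anatomy becomes indistinct. Any slides intended for bright-field viewing should still be made her original way.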